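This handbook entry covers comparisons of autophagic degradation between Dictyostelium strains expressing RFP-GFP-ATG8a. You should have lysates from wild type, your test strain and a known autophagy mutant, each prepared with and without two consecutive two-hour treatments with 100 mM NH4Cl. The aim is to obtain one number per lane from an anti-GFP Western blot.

Most people first look for free GFP at 27 kDa. However, this reporter can lose ATG8a while its fluorophores stay joined. Free GFP may then read near zero in every strain, hiding a real defect.

1. Keep 20–100 kDa on the membrane and calculate your fragment sizes, including linkers, so that no product is trimmed away.
2. Find RFP-GFP near 54 kDa, because this is the product to score. It should react with GFP and RFP antibodies but lack ATG8a, unlike the full reporter near 70 kDa.
3. Confirm that it weakens in the known mutant. This matters because the evidence covers only one construct and treatment.
4. Subtract background and calculate RFP-GFP / (RFP-GFP + full-length reporter) from the anti-GFP signals. Compare only identically treated strains, since this index is not an absolute rate.
5. Add free GFP to numerator and denominator only if it appears and depends on autophagy. A working assay can lack it entirely.
6. For an independent check, count red-only puncta as a share of red-only plus yellow puncta in live cells. Both measures should move in the same direction.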